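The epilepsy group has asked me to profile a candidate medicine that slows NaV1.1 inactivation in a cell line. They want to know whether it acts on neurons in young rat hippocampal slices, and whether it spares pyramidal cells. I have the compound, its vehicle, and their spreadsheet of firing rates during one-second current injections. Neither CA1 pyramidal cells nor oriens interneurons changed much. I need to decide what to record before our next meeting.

Above all, I need to set a synaptic stimulus that fires each cell half the time, then hold it fixed while the compound goes on. A few millivolts will then decide whether a trial produces a spike. The spreadsheet cannot establish inactivity, because long somatic injections can miss an activator, probably by bypassing dendritic amplification.

I will cut angled parasagittal slices to preserve interneuron connections and omit synaptic blockers. Cells will sit near −60 mV in whole-cell current clamp, with at most 50 pA of holding current. I will adjust Schaffer collateral shocks to get four to six spikes out of ten at 1 Hz, apply the compound, and measure the probability change at that same setting.

Afterward I will find the intensity that restores 50% firing and divide it by the starting value. Anything below one points to increased excitability. At matched probability I will compare thresholds, defined where dV/dt reaches 10 mV/ms, and check them with 10 ms somatic pulses at rheobase.

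I should warn the group that pyramidal cells may well respond. With Hm1a, the expectation is higher spike probability in wild-type pyramidal cells and oriens interneurons alike, even with inhibition working. Since Schaffer input reaches those interneurons through pyramidal cells, I will also stimulate the alveus to bypass the relay. The fiber volley and field EPSP slope will help reveal changes in input.

Ten trials per condition will do for population means. They leave a standard error of about 0.22 on one cell's change, so I will not label individual responders. I also need time-matched vehicle recordings to measure drift.

I am borrowing from Hm1a in juvenile mice, and both my species and my compound differ. Running 50 nM Hm1a in our rat slices will check the transfer. I will make no claims about NaV1.1 abundance or high-frequency input.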